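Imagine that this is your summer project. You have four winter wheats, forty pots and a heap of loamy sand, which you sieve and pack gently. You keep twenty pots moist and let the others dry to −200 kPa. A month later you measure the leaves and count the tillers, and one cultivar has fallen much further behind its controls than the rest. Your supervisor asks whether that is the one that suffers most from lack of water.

Most of you would say yes. But push a penetrometer with a 2 mm, 30° cone into those pots. Expect around 0.3 megapascals in the moist ones and perhaps 1 in the dry, despite your gentle packing. You changed how hard the roots must push.

Does that matter? At 0.75 megapascals, with all the water it wants, wheat makes leaves roughly a tenth to a fifth shorter and can lose up to half its tillers. Extra nitrate won't rescue it. Hardness could explain much of your ranking.

So give the plants hardness without thirst. Stand sand columns in nutrient solution, keeping the water table 30 centimetres below the surface. Load a 14 centimetre disc with 17 kilograms, and give the controls foam dummies. For each cultivar, divide stressed leaf length by control leaf length, and set those ratios beside the ones from your pots. If they match, impedance is a good explanation, although the evidence is indirect and comes from few cultivars.

Until then, tell your supervisor that the cultivar is sensitive to soil drying, quite possibly through hardening, and that you haven't shown water to be the cause.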